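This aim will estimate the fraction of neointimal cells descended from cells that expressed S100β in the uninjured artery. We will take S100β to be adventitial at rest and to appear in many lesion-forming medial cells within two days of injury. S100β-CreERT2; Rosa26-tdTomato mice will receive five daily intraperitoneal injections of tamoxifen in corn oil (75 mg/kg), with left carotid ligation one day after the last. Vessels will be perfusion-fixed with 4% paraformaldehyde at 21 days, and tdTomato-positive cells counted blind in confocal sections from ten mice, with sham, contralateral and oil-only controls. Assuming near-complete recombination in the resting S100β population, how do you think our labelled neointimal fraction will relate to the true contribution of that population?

If I imagine this estimate turning out wrong despite clean controls, I first ask when the red cells acquired their label. Oil-only mice test for recombination without tamoxifen, and would expose meaningful leak if they are also ligated. Sham and contralateral arteries show labelling without injury. None shows what happens when injury switches on CreERT2 while tamoxifen is still present.

Could enough drug remain? Ligation comes one day after the fifth dose, and medial cells express S100β within the next two days, so only about one to three days separate dosing from induction. Tamoxifen in oil is absorbed slowly, accumulates over repeated doses and yields active metabolites, so recombination can continue for a week or longer. The drug would have to disappear almost immediately for this schedule to work. I therefore expect many newly S100β-positive medial cells to become permanently red and pass the label to their descendants. Because these cells build the lesion, the error could account for most of the signal. Near-complete recombination at rest leaves little undercounting to offset it.

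I expect the labelled fraction to overestimate the resting population's contribution, probably substantially, and it could be high even if the true contribution were near zero. I would wait at least two weeks, preferably four, before ligation, and check that the fraction stops falling with a longer washout. I would also confirm that the label is adventitial just before surgery and examine arteries two to three days afterwards for newly red medial cells.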